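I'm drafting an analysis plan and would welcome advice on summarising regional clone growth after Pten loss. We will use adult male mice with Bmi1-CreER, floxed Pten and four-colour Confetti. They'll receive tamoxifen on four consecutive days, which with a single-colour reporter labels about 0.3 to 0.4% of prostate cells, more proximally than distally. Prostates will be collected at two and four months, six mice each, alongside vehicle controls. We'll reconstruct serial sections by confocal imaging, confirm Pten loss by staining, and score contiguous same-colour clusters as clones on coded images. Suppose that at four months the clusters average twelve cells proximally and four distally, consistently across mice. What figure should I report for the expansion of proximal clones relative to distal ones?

Your readout counts touching cells of the same colour, so the first thing to check is whether denser proximal labelling could create larger clusters without any extra growth. Splitting 0.3 to 0.4% among four colours gives roughly 0.1% per colour, and Confetti often recombines less efficiently than a single-colour reporter. With about ten neighbours, a labelled cell has roughly a 1% chance of touching an independent cell of the same colour. Even with fivefold higher proximal labelling, that is only about 5%. If nothing grew, you would see almost entirely single cells in both regions.

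Growing clones have more neighbours, and the colours are not equally frequent, so some mergers will occur. They might inflate the proximal mean by a few percent, or perhaps 10 to 20% at high local density. To turn four cells into twelve, however, the average proximal cluster would have to contain three independent clones. That is implausible at this density, and would also produce many abutting clones of different colours, which you can check in the same images.

The other possibility is that colour does not guarantee Pten deletion, since the two loci recombine separately. A regional difference in the share of Pten-intact clones could distort the means, but your staining deals with this provided you apply it clone by clone. Serial reconstruction likewise avoids undercounting clones cut by a section.

I would report that Pten-deficient proximal clones are about threefold larger than distal ones at four months, averaging twelve versus four cells. Calculate the ratio within each mouse, including single-cell clones, and give the geometric mean and confidence interval across the six mice, with the two-month values alongside. No correction for labelling frequency is needed, because size is already measured per clone. Describe this as net expansion after Pten loss, since establishing how much of the regional difference is caused by that loss would require induced Pten-intact mice.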